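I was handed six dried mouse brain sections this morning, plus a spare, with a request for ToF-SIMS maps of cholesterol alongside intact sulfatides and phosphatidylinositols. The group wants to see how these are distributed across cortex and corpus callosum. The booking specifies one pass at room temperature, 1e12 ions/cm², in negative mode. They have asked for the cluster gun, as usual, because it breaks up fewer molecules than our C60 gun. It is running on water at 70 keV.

The clusters are water, and the ions they want are negative. That settles whether I can accept their reason for choosing the softer beam.

I would question that reason if they wanted positive-mode m/z 369.35 from a single pass with Ar/CO2. Those clusters spare the molecule but lack water's ionisation enhancement, so they can give fewer counts than 40 keV C60 and nearly lose grey matter. Here the enhancement is present. For the deprotonated ion at m/z 385.35, water should give the best signal of the three, and it suits the intact lipids too. I will run the job as booked.

First I need the cluster size, which is the beam energy divided by the product of the target energy per mass and the mass of one constituent. With the negative-mode target of 0.35 eV/u, I get 70,000/(0.35 × 18), or about 11,000 water molecules.

Next I will do my ordinary setup on the spare section. I will calibrate the mass scale, measure the beam current and set the raster to deliver 1e12 ions/cm². The energy target comes from pure films, so a quick look at the tissue spectrum will tell me whether the peaks are adequate on our instrument.

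Then I will image each of the six sections once, keeping the settings fixed. In each, I will draw about five areas in cortex and five in corpus callosum, divide the counts by dose times area, and average by region. I expect cholesterol throughout the tissue, with more in the white matter.

Finally, I will export the cholesterol and intact lipid maps together. If the group wants to read the contrast as a concentration ratio, they should compare it with independently measured concentrations, as with any such image. Nothing here calls for changing guns, so I can start this afternoon.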